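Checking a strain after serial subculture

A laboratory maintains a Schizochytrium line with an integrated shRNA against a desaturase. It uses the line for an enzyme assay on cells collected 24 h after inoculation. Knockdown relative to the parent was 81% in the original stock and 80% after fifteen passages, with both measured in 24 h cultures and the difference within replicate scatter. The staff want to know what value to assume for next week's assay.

A knockdown measurement belongs to the culture age at which it was taken. Schizochytrium loses some shRNA silencing over several days of cultivation, perhaps for want of an RNA-dependent RNA polymerase, so a first-day value needs reducing when it is used to forecast day four. Here, however, both measurements and the intended assay share an age of 24 h. Nothing is being projected later into a run. The staff should read the data in the ordinary way, conclude that the line is stable across these passages, and assume about 80% knockdown.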